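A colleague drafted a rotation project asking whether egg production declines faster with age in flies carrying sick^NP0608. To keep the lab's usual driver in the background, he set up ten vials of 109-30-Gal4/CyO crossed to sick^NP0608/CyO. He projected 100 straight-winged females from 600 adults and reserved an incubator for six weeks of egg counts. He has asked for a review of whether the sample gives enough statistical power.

The sample size to expect is about zero. His projection treats the driver as neutral, but 109-30-Gal4 disrupts *sickie* and fails to complement the lethal allele sick^NP0608. The third of adults he is counting on will essentially be missing, so he should release the incubator. Any rare escapers would be mutant on both chromosomes and would not answer his question.

To test one impaired copy, he should outcross sick^NP0608 without the driver and compare with matched wild-type females. To test follicle cell function, he should compare driver-plus-RNAi females with driver-only controls.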